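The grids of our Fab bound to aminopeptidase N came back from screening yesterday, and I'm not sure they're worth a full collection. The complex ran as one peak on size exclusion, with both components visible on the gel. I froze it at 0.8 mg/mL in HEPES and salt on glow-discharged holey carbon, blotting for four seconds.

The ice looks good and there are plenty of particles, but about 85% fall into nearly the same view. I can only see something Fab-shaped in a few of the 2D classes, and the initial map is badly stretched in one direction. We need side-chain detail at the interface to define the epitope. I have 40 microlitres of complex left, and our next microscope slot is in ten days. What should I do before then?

I would make new grids before committing to a full collection, and keep the current ones for tilting. This looks like preferred orientation at the air-water interface, and more untilted images are unlikely to fix the stretching.

First, spend a day on the screening data. Repick with a generous blob picker or Topaz trained on rare views, use 100 to 200 classes, and rebalance the views. The Fab may simply overlap the enzyme in the dominant projection. If comparable side views appear with and without it, suspect partial occupancy. A clear variable region with a blurred constant region is normal elbow flexibility.

You have enough for about a dozen 3 microlitre grids, fewer if you concentrate it. I would divide it this way.

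- Use about 12 microlitres for mild detergent at the current protein concentration, trying roughly 0.005% DDM and 0.003% LMNG, added just before freezing from tenfold stocks.

- Dilute about 4 microlitres to 0.05 to 0.2 mg/mL for graphene oxide or 2 nm continuous carbon, which often give different views. Carbon costs some contrast.

- Reserve the rest for repeating the winner, ideally on gold foil grids to reduce motion. CHAPSO at 4 to 8 mM is a good second attempt, but usually needs 4 mg/mL protein or more, leaving you only a grid or two.

If occupancy looks low and you have spare Fab, add a 1.5 to 2-fold molar excess per binding site.

Try to borrow screening time by day six, collecting a few hundred movies per promising condition. Judge them by angular coverage, directional FSC and Fab density. Otherwise, screen at the start of your slot.

If nothing improves, collect the existing grids at 30 to 40 degrees of tilt, using patch CTF estimation and allowing for extra movies. For the interface, use symmetry expansion if the enzyme is a C2 dimer, classify for bound Fab, then refine locally around the variable domains and epitope. Aim for about 3.5 Å or better there.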